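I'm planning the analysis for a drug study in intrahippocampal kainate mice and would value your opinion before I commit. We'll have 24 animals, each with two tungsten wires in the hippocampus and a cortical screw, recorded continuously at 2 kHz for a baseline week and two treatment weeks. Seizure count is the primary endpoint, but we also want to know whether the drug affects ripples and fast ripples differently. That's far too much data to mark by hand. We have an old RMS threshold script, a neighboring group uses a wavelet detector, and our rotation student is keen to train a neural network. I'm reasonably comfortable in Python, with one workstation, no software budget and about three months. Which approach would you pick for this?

I'd use the RMS script, with a second stage to reject false detections. It is cheap to run and easy to validate in three months. Your main problem will be epileptic spikes, which ring when filtered and could make a drug effect on spiking look like an effect on fast ripples.

Detect separately at 80 to 200 and 250 to 500 Hz, checking that your hardware filter passes the upper band. Start with RMS windows of about 10 and 3 ms respectively, a threshold of 4 to 5 SD and at least four cycles. Then require a distinct spectral peak above background, and use the screw to flag shared artifacts. Find that peak in the unfiltered signal, searching from about 40 Hz and avoiding mains frequencies, and count events below 80 Hz separately, since strong gamma bursts can leak through the ripple filter. Fix each animal's threshold from baseline, and track noise daily for drift.

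Validate against a few hand-marked minutes per animal per week, blind to treatment, keeping some animals out of tuning. Compare rates within the same vigilance state and away from seizures, since sedation alone can change them. Test the treatment by band interaction in a negative binomial mixed model with animal as a random effect, and count seizures separately.

Switch to the wavelet detector if it clearly wins on your marked data. A network is worthwhile only if both fail, so have the student build the validation set first.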